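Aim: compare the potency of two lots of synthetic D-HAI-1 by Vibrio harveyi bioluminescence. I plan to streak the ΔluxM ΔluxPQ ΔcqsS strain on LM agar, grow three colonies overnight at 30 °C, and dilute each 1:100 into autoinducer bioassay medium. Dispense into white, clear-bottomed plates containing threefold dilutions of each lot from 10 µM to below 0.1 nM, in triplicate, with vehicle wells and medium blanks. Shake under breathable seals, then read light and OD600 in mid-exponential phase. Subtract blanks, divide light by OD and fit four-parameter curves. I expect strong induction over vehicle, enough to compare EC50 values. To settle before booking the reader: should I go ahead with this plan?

My first question is what state these cells are in after a night at high density. Wild-type Vibrio harveyi would be bright, and a 1:100 dilution would carry over both luciferase and autoinducer, raising the baseline. This strain, however, cannot make HAI-1 and lacks the receptors for AI-2 and CAI-1. Unoccupied LuxN keeps acting as a kinase, sustaining LuxO phosphorylation and repressing LuxR production. The cells should therefore arrive dim, and I see no need for washing or greater dilution.

Once in the well, a cell meets synthetic HAI-1, LuxN kinase activity falls, and luciferase accumulates over the following doublings. Because LuxPQ and CqsS are absent, their kinase activities cannot oppose the response. Strong induction by mid-exponential phase is a reasonable expectation. Light production also needs oxygen, which shaking under breathable seals should supply at these densities.

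I then consider the molecule. The D label might suggest an inactive homoserine lactone enantiomer, but for HAI-1 it conventionally describes the 3-hydroxybutanoyl side chain of the natural signal. The lactone ring can open in warm, alkaline medium, though losses over a few hours near neutral pH should be modest and similar for both lots. With an EC50 roughly in the nanomolar to tens of nanomolar range, the dilution series should capture both plateaus.

At the reader, bright wells may leak a little light into their neighbours through the clear base. That would mainly affect the lowest signals and barely move the midpoint. Any small growth cost of making light is largely handled by dividing by OD, and the vehicle wells establish the uninduced baseline.

I am fairly confident that none of these risks would materially distort the comparison between lots, so I would book the reader and go ahead as planned.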